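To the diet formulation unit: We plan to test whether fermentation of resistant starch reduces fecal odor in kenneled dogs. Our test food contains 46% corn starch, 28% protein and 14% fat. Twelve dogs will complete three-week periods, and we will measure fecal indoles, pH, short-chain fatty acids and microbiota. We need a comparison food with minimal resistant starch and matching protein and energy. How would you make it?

Thank you for the details. Taking out the starch while matching everything else would mean putting a new ingredient into almost half the food. At that scale, a material chosen for what it lacks can't be assumed inert, and whatever it does to the animal will be scored, in reverse, as an effect of your product.

On paper, dextrose meets your specification. In dogs, though, about 45% can bring on diarrhea, probably because sugar draws water into the bowel. Feces may then have a higher pH, far less fatty acid and a different bacterial community. Your food would appear strongly fermentative, and any odor difference might simply be that between formed and liquid stool. Other groups' findings are inconsistent, so this needs checking locally, and we can't quote a safe sugar level.

We suggest your own recipe, thoroughly extruded to make the starch digestible, with a short tolerance pilot. Please let us add an intermediate level and assay all the finished foods. A span of 0.5–2% resistant starch may do little to total fatty acids or microbiota, so a wider one is worth trying. Score stools daily from 1 (liquid) to 5 (hard), aiming for 3.5–4. Review those scores with intake and weight before running the odor assays, and restrict the comparison to foods that the dogs handle well.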